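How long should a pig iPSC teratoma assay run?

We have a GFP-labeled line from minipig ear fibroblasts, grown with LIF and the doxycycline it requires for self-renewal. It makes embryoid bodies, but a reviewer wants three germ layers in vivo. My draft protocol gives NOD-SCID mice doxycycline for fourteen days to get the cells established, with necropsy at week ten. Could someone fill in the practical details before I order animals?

Getting established does not necessarily free these cells from their need for doxycycline. Even a large tumor can begin shrinking a few days after the drug stops and be half as wide within a week. Your draft removes support when there may be barely any graft, then waits eight weeks, which invites a false negative. **Grow it large first, and take it about a week after withdrawal.**

1. Leave 2 µg/mL doxycycline in the medium until you lift the cells. Put 1.5 million under the skin of each mouse, without matrix.
2. Order six or more mice per group, as around half may never get a tumor. Include a group that receives no drug and is watched for equally long.
3. Start the treated group on water containing 2 mg/mL doxycycline on injection day. You may feel nothing for two to four weeks.
4. Carry on until the tumor is almost 10 mm across, provided your humane endpoints allow it. Plan for seven weeks or so, but go by the calipers, because a small nodule cannot afford much shrinkage.
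5. Swap to unmedicated water and measure every day.
6. Excise on the seventh day, or sooner if the tumor is down to 5 mm or half its earlier width. Do not hold out for a rebound.
7. Alongside routine histology, stain for βIII-tubulin (ectoderm), smooth muscle actin (mesoderm) and SOX17 (endoderm). These can be detectable even where recognizable structures are missing. Require GFP in the same cells to rule out the host.

Tell the reviewer that this tests three-lineage potential following transgene-supported growth. Passing does not demonstrate complete reprogramming or an ability to contribute to chimeras.

Support for the exact schedule is thin, and your line may not form tumors at all. Before committing to any longer withdrawal, track regression in a few additional mice and set the endpoint from that.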